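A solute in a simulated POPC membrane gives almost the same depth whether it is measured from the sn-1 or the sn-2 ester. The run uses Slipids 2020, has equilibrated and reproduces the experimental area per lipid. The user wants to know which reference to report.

Compare ester positions in solute-free bilayers run identically with original and 2020 Slipids. Measured from the center, |z(sn-2)| − |z(sn-1)| should be positive beyond its block-averaged error. The update erases this offset without disturbing the area.

Next, check per-hydrogen order against NMR using S = ⟨3cos²θ − 1⟩/2, where θ is the C–H angle to the normal. Differences above 0.02 within sn-1 C2 or C3 indicate distortion.

Expect both checks to favor the original. The evidence is narrow and the expected offset is inferred from structure, so confirm important solute contacts with both releases.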